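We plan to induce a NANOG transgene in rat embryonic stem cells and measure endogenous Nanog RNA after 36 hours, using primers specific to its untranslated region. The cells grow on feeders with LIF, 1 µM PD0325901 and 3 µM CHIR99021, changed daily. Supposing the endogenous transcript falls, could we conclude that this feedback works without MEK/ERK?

That conclusion equates hindering a pathway with removing it. Where a fraction of normal function is enough, a process can carry on and appear to have no need of it. A disruptive insertion in the mouse Sema6a gene, for instance, spares retinal cells that outright deletion affects, probably because the interrupted gene still works a little.

Your medium could be like that insertion, with the feedback surviving on leftover ERK. In mouse ES cells, CHIR can cause phosphorylated ERK to reappear about eight hours after feeding despite PD. Nanog autorepression persists with both drugs but is lost with PD alone in serum/LIF. Even the mouse findings differ among labs, so for rat this is only a suspicion.

To settle it, blot phosphorylated and total ERK about every four hours through the assay, separating out the feeders first. Compare induced and uninduced cells with both drugs and with 1 µM PD alone. If your cells differentiate without CHIR, keep it and titrate up PD or add an ERK inhibitor. Conclude independence only if the transcript still falls while the pathway is demonstrably suppressed for all 36 hours.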